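A Hydra bathed in gadolinium sprouts extra actin cups, the structures with which its cells gulp fluid. Yet dye-filled vesicles show no detectable increase. The cups may stall, or the vesicles may be too weakly acidic to light up the dye.

After certain drug treatments, Leishmania parasites still exclude a death stain and keep their fluorescence, although their cultures mostly fail to regrow. An intact membrane is only one requirement for division. Both readouts capture something necessary for success while leaving the rest untested.

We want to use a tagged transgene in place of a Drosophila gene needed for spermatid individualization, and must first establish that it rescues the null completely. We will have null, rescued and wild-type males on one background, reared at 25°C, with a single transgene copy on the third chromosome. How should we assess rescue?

Complete rescue is a claim about the end of a sequence, and the handiest assays look partway along it. Whatever breaks afterwards escapes them.

Phalloidin reveals actin cones moving down a cyst of connected spermatids, but like Hydra's cups, these show machinery deployed without proving delivery. A large cystic bulge, like an unstained parasite, merely looks healthy. The comparison has one limit. Regrowth settles the parasite question, whereas breeding cannot settle this one, because good cysts supply sperm beside failed neighbours. Partial rescue could therefore pass as complete.

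Even fertile males with coordinated cones and large bulges can fail outright in about half their cysts. Use phalloidin as a first screen, then examine all three genotypes by transmission electron microscopy at two to four days old. Choose mature cysts by their central position and dark major mitochondrial derivative. Score whether all 64 spermatids have their own membranes, and score retained cytoplasm separately, since wrapped spermatids can still carry it. Claim full rescue only if both defective fractions, across several males, match wild type within a margin chosen beforehand.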